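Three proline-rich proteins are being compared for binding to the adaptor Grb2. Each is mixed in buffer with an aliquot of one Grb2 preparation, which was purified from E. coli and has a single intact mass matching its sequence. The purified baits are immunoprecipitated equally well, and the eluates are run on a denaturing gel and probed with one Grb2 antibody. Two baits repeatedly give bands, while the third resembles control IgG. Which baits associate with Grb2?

Band intensity is the sum, over all forms of the prey, of amount multiplied by antibody response. When partners select differently modified forms, as may happen with tissue glycoproteins, the average response can differ between lanes, and antibodies to separate epitopes are needed. Here the intact mass shows one unmodified form. The sum therefore reduces to signal = k × amount, with the same k in every lane. One antibody suffices. Compare unsaturated bands with IgG as usual, and report two associations and no detectable association for the third bait.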